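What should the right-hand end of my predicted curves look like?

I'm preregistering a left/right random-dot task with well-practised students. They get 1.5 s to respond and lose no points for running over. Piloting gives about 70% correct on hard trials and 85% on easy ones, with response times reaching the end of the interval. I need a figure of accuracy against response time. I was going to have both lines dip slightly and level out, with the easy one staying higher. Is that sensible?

Draw both lines peaking early, then declining gradually to meet near 50% at 1.5 s, so the easy line falls further. Predict very few timeouts too. Your plateaus assume an unchanging decision threshold, but practised participants appear to relax theirs as a known limit nears, penalty or no penalty. Their final responses carry almost no evidence at either difficulty.

Not every lab finds this, so preregister a check. Tally timeouts and evaluate a logistic fit of each person's declining segment at 1.5 s. Avoid using the slowest bin, which earlier responses inflate.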